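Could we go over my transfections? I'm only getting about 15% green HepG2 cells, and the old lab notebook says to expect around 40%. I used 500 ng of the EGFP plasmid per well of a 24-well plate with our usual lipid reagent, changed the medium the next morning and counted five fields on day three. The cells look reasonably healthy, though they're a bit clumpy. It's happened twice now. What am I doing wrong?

My best bet is the clumping. Lipid complexes mostly reach cells on the outside of HepG2 clusters, so efficiency drops even when the culture looks healthy. Your 500 ng and next-morning medium change are both reasonable. Look at your existing images: green cells mainly around the island edges would support this.

Next time, trypsinise for 5 to 7 minutes at 37°C, pipette thoroughly and check that you have mostly single cells, using a 40 µm strainer if needed. Seed about 100,000 to 150,000 per well, aiming for 60 to 70% confluence the next day. Collagen I coating helps them spread as a monolayer.

Counting may explain some of the gap too. Expression is usually best around 48 hours, and by day three the plasmid is being diluted and crowded cells are hard to score. Check when and how the notebook's 40% was measured, because flow cytometry picks up dim cells you would miss by eye. Count at 48 hours with Hoechst, choose fields in the nuclear channel and set your threshold on an untransfected well.

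After that, I'd suspect the lipid ratio or the DNA prep. You can test both on one plate by running duplicate wells at three lipid volumes across the manufacturer's range, typically 0.75, 1 and 1.5 µl per 500 ng, with your plasmid and an endotoxin-free prep that works for someone else. Make the complexes in serum-free medium such as Opti-MEM, and include the P3000 if your reagent is Lipofectamine 3000. If only the borrowed DNA works, remake yours.

Add a pair of reverse transfection wells to that plate, putting freshly dissociated cells straight onto the complexes. This reaches them before they clump and often helps with HepG2.

If everything stays near 15%, try fresh reagent, test for mycoplasma and thaw an early passage. If you need well over 40%, nucleofection or lentivirus is a more dependable route.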